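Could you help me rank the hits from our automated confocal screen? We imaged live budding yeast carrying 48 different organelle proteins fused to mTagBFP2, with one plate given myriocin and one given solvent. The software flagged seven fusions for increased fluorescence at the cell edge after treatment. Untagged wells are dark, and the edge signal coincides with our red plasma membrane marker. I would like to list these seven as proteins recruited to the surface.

Hold the list until you have changed fluorophores. Many mTagBFP2 fusions in yeast show spurious plasma membrane signal that varies between experiments, so one plate pair can create false hits. Your controls only exclude autofluorescence and establish where the signal lies.

Rebuild all seven with GFP, preserving promoter, linker, terminus and copy number. Image both versions together, with and without myriocin, on at least three days, scoring each day's fraction of ringed cells. Keep hits whose GFP rings reproducibly follow treatment. Report rings seen only with mTagBFP2 as probable tag artifacts.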